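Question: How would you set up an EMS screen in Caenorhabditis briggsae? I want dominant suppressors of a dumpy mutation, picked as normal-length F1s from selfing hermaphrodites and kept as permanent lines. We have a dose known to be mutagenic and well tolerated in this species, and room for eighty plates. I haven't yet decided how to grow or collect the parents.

Best answer: Dose is the usual concern in a different species, but yours is already established. The weak point is that you'll pick the immediate offspring of exposed animals and assume each is genetically uniform. Altered bases can linger through several divisions before they are miscopied. Unless those divisions take place in the parent, the offspring may be a patchwork.

For you, that could mean a normal-length worm with an entirely dumpy brood, and a hit count that overstates your haul. In C. elegans, most such candidates from treated adults fail to transmit, probably for this reason, whereas those from young larvae nearly always breed true. For C. briggsae it's only a suspicion, though the similar germline makes it worth testing.

I'd treat the main batch at about L2. Synchronise by hatching bleached eggs overnight without food. After feeding, find the first molt by watching for pumping and movement to pause, and treat once they resume. Run a smaller young adult batch alongside, with both divided among many plates. Single several candidates from each positive plate, check all their broods, and count at most one line per plate. If the effect carries over, a larger share of fertile candidates should transmit in the larval batch. Keep the stage that gives more independent heritable lines per parent.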